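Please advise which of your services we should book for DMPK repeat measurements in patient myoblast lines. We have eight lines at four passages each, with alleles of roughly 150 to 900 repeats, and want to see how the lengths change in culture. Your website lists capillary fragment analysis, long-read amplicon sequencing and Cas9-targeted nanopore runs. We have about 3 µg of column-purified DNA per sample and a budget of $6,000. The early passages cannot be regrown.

We recommend long-read amplicon sequencing for all 32 samples. It can span 150 to 900 repeats, gives a distribution of lengths, reveals repeat interruptions and uses little of your irreplaceable DNA. Barcoding and pooling also make it the sequencing option most likely to fit your budget of about $185 per sample, though please get a quote before shipping.

Its main weakness is that PCR favours shorter molecules and adds stutter, so it measures changes between passages better than the true abundance of the longest alleles. Allow about 300 ng per sample for quality checks and duplicate PCRs of 20 to 50 ng, using a polymerase suited to long, GC-rich templates and as few cycles as practical. All four passages of a line should be processed together. Aim for around 1,000 reads spanning the expanded allele per replicate, since the normal allele will take most of the reads.

Capillary analysis is economical for alleles near the bottom of your range, but cannot size the longer ones. Cas9-targeted nanopore sequencing avoids PCR bias and retains methylation, but typically needs 3 to 5 µg of high molecular weight DNA. It could consume an entire sample for few reads from a column preparation, and 32 samples would probably exceed your budget. It is better kept for confirming one or two late passages that you can regrow and extract gently.

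Start with a pilot on late passages of your shortest and longest lines, which will show whether the largest allele amplifies and how closely duplicates agree. If it amplifies poorly, small-pool PCR with Southern detection at a specialist lab is a good fallback that needs very little DNA.

In the full run, compare each line's modal length and spread with its earliest passage, and keep at least half of each early sample in your own freezer. Record population doublings too, and bear in mind that an abrupt shift can reflect one clone taking over the culture. Before calling a minor peak a subclone, check that it recurs in independent PCRs, since chance bumps may appear if only a few long templates amplify.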